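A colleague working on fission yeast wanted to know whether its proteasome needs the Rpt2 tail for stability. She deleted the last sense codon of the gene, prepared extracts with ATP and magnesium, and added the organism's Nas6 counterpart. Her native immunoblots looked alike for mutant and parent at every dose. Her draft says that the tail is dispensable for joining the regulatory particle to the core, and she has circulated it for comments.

The conclusion goes beyond what this allele can show, because most of the HbYX docking motif is still present. In budding yeast, Rpt2 lacking one residue also resists Nas6, yet removing all three exposes a modest contribution. The success of single-residue deletions in Rpt3 and Rpt5 offers no assurance for Rpt2.

She should confirm the motif in her sequence and delete its three codons. Budding yeast tolerates this and retains sufficient 26S for analysis. The rule has not been established in fission yeast, so she should first check viability and the untreated 26S bands.

She can then repeat the titration at 0, 0.1 and 1 µM chaperone, with 1 mM ATP and 5 mM magnesium chloride, going higher if the parent tolerates it. An Rpt3 motif deletion would help show whether the challenge works in this species. The sign to seek is a loss of doubly capped proteasomes accompanied by more free regulatory particle. Even if the new mutant resists, she should report only that no dissociation was detected, since resistance does not prove normal docking.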